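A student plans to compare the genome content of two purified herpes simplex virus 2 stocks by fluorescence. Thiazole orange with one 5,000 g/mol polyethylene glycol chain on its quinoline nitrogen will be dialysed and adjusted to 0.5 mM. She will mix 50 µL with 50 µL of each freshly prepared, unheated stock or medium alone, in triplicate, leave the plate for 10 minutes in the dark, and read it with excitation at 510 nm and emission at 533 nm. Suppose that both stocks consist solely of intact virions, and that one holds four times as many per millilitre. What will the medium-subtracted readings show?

The polyethylene glycol chain makes the dye a bulky, hydrophilic probe, and the stocks are unheated. Might the chain prevent intercalation or move the spectra? A flexible tether on the quinoline nitrogen leaves the chromophore essentially unchanged and can trail away from the helix. It may lower affinity, but 250 µM dye should still stain exposed DNA well at these wavelengths.

What matters is whether the dye can reach the DNA. Each genome lies inside a capsid, surrounded by tegument and a lipid envelope. A polymer coil roughly 4 to 5 nm across will not cross those barriers appreciably in 10 minutes, and these stocks contain no broken particles.

Both medium-subtracted readings will therefore be close to zero, and any small residual signal will not reliably report the fourfold difference. To compare genome content, she should first open the virions, for example by heating aliquots at 90 °C for 10 minutes and cooling them before adding dye. Within the linear range, those readings should differ about fourfold.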